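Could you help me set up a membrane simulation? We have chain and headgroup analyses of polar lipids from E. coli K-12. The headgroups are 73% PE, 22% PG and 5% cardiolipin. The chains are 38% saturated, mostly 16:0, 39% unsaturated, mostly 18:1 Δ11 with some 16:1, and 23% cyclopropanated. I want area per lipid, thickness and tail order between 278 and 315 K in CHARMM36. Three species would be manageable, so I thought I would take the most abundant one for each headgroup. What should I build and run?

Choose the three species to match your chain totals. The most abundant native lipids can give a bilayer that is too ordered, and may partly gel at 278 K. If each carries palmitoyl at sn-1, you get 50% saturated chains instead of 38%. You also lose minor chains whose varied lengths and kink positions keep packing loose.

1. Assign every measured chain, however scarce, to the saturated, unsaturated or cyclopropanated class.

2. Match these classes and the headgroups together. Each class fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains, four for cardiolipin. Allow a lipid with no saturated chain.

3. Use oleoyl, 18:1 cis-Δ9, for all unsaturated chains. It is not native, but its more central kink disrupts packing and offsets the lost variety. Keeping Δ11 can over-order the membrane even at the correct saturation. For the same reason, use cy17:0 cis-9,10 for cyclopropanated chains.

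4. Start with 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin with one cy17:0, two 16:0 and one oleoyl chain. That gives 39% saturated, 37% unsaturated and 24% cyclopropanated chains, already close to your analysis.

5. Simulate this and a full-composition reference at several temperatures, with microsecond replicates at 278 K. Results differ between labs, and the support comes from simulations, some unreplicated, so this check matters.

6. Plot area, thickness and trans tail dihedral fraction against temperature, comparing values and slopes. A bend at the cold end signals ordering. Near 277 K, trans fractions below about 62% suggest fluid, and around 65% suggest partial gel. Expect up to about 0.02 nm of excess thickness in the cold. Experimental thickness is usually too uncertain to rank the models.

The compensation is structural only. Use the full composition for permeability, compressibility or lipid sorting around proteins. Revalidate if you change force field, since the substitution overshoots the area in Martini 3.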